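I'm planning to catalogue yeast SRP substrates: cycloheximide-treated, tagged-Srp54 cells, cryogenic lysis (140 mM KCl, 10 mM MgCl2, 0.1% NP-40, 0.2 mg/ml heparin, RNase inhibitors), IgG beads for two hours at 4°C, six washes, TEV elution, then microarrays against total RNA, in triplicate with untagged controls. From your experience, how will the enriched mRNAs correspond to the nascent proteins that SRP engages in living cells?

Let's draw what the array sees: an mRNA, attached to a ribosome, attached to SRP, attached to a bead. Cycloheximide and magnesium keep ribosomes on the message, and one bound SRP can recover the whole polysome. So we learn which transcript was held, though not where along the nascent chain SRP bound.

Could RNA give us that signal by sticking directly to the beads or SRP? Bead binders should also appear in the untagged control, and TEV elution leaves most behind. That control cannot reveal binding to SRP itself, but heparin, salt and six washes all work against casual RNA contacts. To distort the catalogue, such binding would have to be tight, selective and widespread, which is unlikely. If we had no nascent-chain recognition at all, we would expect recovery to follow abundance, length or ribosome load, with little preference for encoded hydrophobic targeting signals. Loss of enrichment after ribosome disruption with EDTA would support the ribosomal link.

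Next, could SRP change partners during two hours with stalled ribosomes? Some exchange is plausible, and brief contacts will wash away. But cold, dilute lysate favours retention of tight complexes, and any rebinding follows the same preference for exposed hydrophobic segments that operates in cells. We would expect that to shift rankings and add borderline candidates more than replace the main substrate set. SRP also samples ribosomes without an exposed signal, so weak hits deserve less weight.

We should therefore expect good overall correspondence, with the strongest enrichment among mRNAs for ER-targeted membrane proteins and secretory proteins with strongly hydrophobic signal sequences. Tail-anchored proteins and most cytosolic proteins should be largely absent, and proteins able to use the post-translational route should be less consistently enriched. We can proceed as planned, treating unexpected cytosolic hits as candidates and reading enrichment as SRP association, which need not mean SRP dependence.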